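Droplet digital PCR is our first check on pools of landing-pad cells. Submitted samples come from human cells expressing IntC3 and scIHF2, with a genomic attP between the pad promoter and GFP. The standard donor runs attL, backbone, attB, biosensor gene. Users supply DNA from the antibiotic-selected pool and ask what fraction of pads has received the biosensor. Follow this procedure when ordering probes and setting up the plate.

1. Base the main assay on the plasmid opened at attL. IntC3 favors this site over attB and leaves the backbone in, giving pad promoter, attP, backbone, attB, biosensor, attL, GFP.
2. Place one amplicon across the promoter–backbone boundary and another across the biosensor–GFP boundary. The obvious promoter–biosensor assay would miss this allele, since the whole backbone separates its primers.
3. Include promoter–biosensor and backbone–GFP assays anyway, to count competing products. Both detect an intact donor inserted through attB. A backbone-free insertion is positive for promoter–biosensor and biosensor–GFP, so the latter alone cannot identify a route.
4. Normalize each concentration to a reference locus, correcting for reference and pad copies per cell. Report routes separately so that one empty assay is not mistaken for failed targeting.
5. Isolate clones for sequencing of both junctions, internal PCR and a Southern blot extending into flanking DNA. Short amplicons from a pool cannot establish a complete single-copy structure.

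Keep all four assays on the plate. The bias toward attL is unexplained and has been examined in few conditions, so a new pad, enzyme variant or cofactor condition needs a fresh check.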